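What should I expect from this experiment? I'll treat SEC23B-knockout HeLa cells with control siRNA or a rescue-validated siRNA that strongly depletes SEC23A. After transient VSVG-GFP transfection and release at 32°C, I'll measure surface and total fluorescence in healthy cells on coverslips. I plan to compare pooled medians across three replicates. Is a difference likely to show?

Off-target effects would be most people's first concern, but the rescue validation addresses that.

Your design does resemble a risky one, since it pools mostly light workloads after removing one component. Where a substitute can carry a light load, the loss stays hidden until demand rises. In ordinary HeLa cells, SEC23A knockdown reduces transport by about 10% in modest expressers and 30% in bright ones, probably because SEC23B stands in. Those experiments need the bright cells kept and the expression classes reported separately.

Your line has no SEC23B, though, so there is no substitute. Losing both paralogs inhibits transport even at ordinary loads.

Expect a clear fall in the pooled median, with its size depending on how much SEC23A remains. Go ahead as planned: subtract background, calculate surface over total for each cell, including those without surface signal, and compare the medians across your three replicates.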